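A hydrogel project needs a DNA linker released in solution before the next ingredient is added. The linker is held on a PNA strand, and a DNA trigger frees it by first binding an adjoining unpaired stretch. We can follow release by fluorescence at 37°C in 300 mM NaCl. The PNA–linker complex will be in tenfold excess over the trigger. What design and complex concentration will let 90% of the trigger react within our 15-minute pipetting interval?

With excess complex at concentration R, unreacted trigger decays as exp(−kRt). Leaving one tenth requires kRt = 2.3, so R = 2.3/(k × 900 s).

The all-DNA value, 10⁶ M⁻¹s⁻¹ with six toehold bases, suggests about 3 nM, which is far too little. Displacement from PNA keeps quickening through ten bases and even there only approaches 10⁵ M⁻¹s⁻¹.

Therefore, leave ten bases unpaired. The optimistic rate requires 26 nM, while a safer 3 × 10⁴ M⁻¹s⁻¹ requires 85 nM. Start near 85 nM and confirm the timing by fluorescence, since sequences differ.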